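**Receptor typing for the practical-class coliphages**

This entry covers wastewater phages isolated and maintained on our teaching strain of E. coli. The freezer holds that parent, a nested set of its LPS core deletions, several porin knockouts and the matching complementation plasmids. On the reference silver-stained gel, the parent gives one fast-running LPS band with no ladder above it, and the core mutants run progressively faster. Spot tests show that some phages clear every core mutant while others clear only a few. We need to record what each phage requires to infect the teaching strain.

Most people would begin by titrating each phage on the deletions and comparing them with the parent, and that is the right approach here. It can mislead with a smooth parent, where cutting back the core also removes O-antigen and may expose an otherwise hidden protein receptor. Our parent has no ladder, so it is already rough. There is no need for a branch mutant that preserves O-antigen or for a separate rough control.

1. **Grow all strains to the same growth phase.** Deep core mutants can grow slowly, so match cell density rather than incubation time.
2. **Plate serial dilutions and count individual plaques.** A concentrated spot can clear a lawn without productive infection.
3. **Divide each mutant titre by the parent titre.** This gives efficiency of plating, and the parent is a fair reference because none of these strains has O-antigen.
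4. **Measure adsorption on every strain.** Plaques can still form when attachment is slow. Mix 0.01 phage per cell, incubate for 20 minutes, pellet the cells and titrate the supernatant. Adjust the interval using a time course on the parent. The adsorbed fraction is 1 − (supernatant titre / cell-free control titre).
5. **Read the series from longest core to shortest.** The first deletion that removes both binding and plaquing points to the required region. Reduced binding with normal plating suggests that the missing sugars help but are dispensable.
6. **Test the porin knockouts in the same way.** A phage unaffected by core loss probably uses a protein, and some phages need both. Deep truncations can also lower porin levels, so interpret the two sets together.
7. **Complement each resistant mutant.** Restored infection ties the defect to the deleted gene.
8. **Record the host beside the assignment.** The result describes this rough strain and may not carry over to smooth isolates.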